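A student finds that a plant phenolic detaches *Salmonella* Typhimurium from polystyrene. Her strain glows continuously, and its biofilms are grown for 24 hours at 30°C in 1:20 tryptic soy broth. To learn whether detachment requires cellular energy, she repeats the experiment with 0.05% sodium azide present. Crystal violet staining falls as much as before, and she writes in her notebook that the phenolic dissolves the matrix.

**Question 1. Why is her conclusion premature?**

She has not shown that metabolism stopped. Her dose suits reagent storage, whereas an established biofilm under these conditions may require about 6% (w/v) for 2 hours, over a hundred times her concentration.

**Question 2. How should she find the right dose?**

The 6% figure has not been widely tested, so she should expose established biofilms to 0.5–10% azide beside untreated wells and record light every 15 minutes, preferably overnight. She needs the mildest treatment that sustains background readings for the whole assay. Because these quantities can be fatal, she must weigh azide in a hood and wash it away before acidic staining steps.

**Question 3. What would show that active cells are required?**

After pretreatment, she should apply phenolic or vehicle, each with azide either maintained or removed, and stain at 2 and 4 hours. Percent remaining is 100 × phenolic absorbance / matched vehicle absorbance, using blank-corrected values. A requirement is supported if azide alone preserves biomass and detachment stops under azide but resumes after removal.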